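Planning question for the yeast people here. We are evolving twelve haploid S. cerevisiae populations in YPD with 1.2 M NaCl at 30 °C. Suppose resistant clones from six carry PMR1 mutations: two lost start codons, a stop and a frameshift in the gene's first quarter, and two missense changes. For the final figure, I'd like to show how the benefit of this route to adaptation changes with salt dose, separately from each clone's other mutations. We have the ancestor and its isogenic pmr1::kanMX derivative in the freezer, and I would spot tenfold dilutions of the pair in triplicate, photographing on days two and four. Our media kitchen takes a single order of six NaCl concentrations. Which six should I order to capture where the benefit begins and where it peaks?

The natural series brackets 1.2 M, but it only answers your question if the deletion behaves like your evolved alleles. That is plausible, since losing Pmr1 raises cytosolic calcium, which can activate calcineurin and increase sodium export through Ena1. Four of your six mutations also look like nulls.

But would they actually make no protein? A ribosome that finds no start codon scans on to a later AUG, and an early stop or frameshift can sometimes be bypassed by downstream initiation. If any knockout would do, I'd expect stops and frameshifts scattered along roughly 950 codons, with start losses rare because the target is just three bases. You have two start losses, two early disruptions, two missense changes and no late truncation. A shortened pump might well be dead, especially if it loses membrane helices, and six is a small sample. Still, that pattern suggests selection for residual function.

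That matters because complete loss also compromises Golgi calcium and manganese supply, glycosylation and the cell wall. The deletion could show a smaller benefit, or none at any dose, while your alleles help. Changing the concentrations wouldn't fix that, and substituting an evolved clone would bring back its other mutations.

The plates worry me less. A salt-free plate exposes any general growth defect, and two photographs help separate slow growth from poor survival. Agar may shift the response relative to your evolution conditions, which favors even spacing over clustering around 1.2 M.

Order YPD with 0, 0.3, 0.6, 0.9, 1.2 and 1.5 M added NaCl, but first rebuild one evolved start-loss allele in the ancestor, then spot it beside your pair and base the figure on it. I'm moderately confident this range will capture the onset and approximate peak, but not confident that the deletion alone would represent this route.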